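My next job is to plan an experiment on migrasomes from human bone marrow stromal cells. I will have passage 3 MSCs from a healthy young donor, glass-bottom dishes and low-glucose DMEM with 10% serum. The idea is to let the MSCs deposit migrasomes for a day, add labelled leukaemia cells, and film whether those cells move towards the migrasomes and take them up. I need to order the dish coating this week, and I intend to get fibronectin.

The readouts here are attraction and uptake, and that settles my coating. If I simply wanted more migrasomes per cell to image, I would put these MSCs on poly-L-lysine at 5 µg/cm² and fix at about 24 hours, because it beats fibronectin on that count. But a higher count says nothing about how the migrasomes act on other cells. Chemoattraction and uptake assays work on fibronectin, while neither is established on poly-L-lysine. I have no reason to change the plan, so I will order fibronectin.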